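Screening tumour-reactive T cell receptors against normal cells is meant to catch those that recognise healthy tissue. A screen for the cytokine TNFα can clear receptors that plainly trigger granule release, probably because making cytokine takes stronger stimulation.

Yeast growth tests are meant to identify phosphate transporters. A weak one can look dead when inorganic phosphate is the only phosphorus source, probably because it must feed the whole cell before anything grows. Both assays ask for more than the activity being sought.

**Exercise.**

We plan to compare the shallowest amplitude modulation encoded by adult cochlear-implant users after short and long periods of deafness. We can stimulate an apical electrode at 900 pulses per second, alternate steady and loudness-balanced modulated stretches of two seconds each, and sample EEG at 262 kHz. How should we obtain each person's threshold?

**Solution.** Encoding must be inferred from some consequence, and a consequence with requirements of its own will miss real cases. The obvious choice, the cortical response to the switch, is our TNFα or yeast colony. It usually vanishes below full depth even when modulation is encoded, although nobody knows why. Fitting its growth curve would give inflated or indeterminate thresholds, obscuring any group difference.

Modulate at 40 Hz and test the steady-state response within the modulated stretches. This substitute brings a problem of its own, since the implant's artifact shares its frequency. Record from the opposite mastoid against Cz and, before filtering, interpolate from 100 µs before each pulse to 900 µs after. Confirm that phase lag across 34, 37, 40 and 43 Hz implies a neural delay of 30–50 ms. Then apply Hotelling's T² to the Fourier coefficients of about 200 segments per depth, and report the shallowest significant depth as an upper bound on threshold.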